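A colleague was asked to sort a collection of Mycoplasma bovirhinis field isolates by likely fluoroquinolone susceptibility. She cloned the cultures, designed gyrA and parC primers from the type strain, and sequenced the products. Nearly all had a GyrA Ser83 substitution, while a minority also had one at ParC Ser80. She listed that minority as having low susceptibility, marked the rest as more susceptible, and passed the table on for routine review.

The more susceptible calls are premature. Field isolates often also carry parC′, a divergent homolog that these primers miss. Ser80 may be substituted only there while parC reads cleanly as wild type, so she could be overlooking about half the mutants.

She should retrieve parC′ from field-isolate genomes, design specific primers, and sequence gyrA, parC and parC′ separately in every isolate. A GyrA Ser83 change plus a Ser80 change in either homolog predicts low susceptibility. Because this rests on association in Japanese isolates, she should check some calls against MICs.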